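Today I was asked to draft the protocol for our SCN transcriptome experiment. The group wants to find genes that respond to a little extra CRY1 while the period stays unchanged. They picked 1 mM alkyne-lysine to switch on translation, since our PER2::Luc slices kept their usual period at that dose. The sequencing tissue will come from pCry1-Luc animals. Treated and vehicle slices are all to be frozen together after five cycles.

I notice that everything depends on 1 mM leaving period alone, and we only know that for mice whose PER2 is fused to luciferase. PER2 binds CRY1. With native PER2, as in pCry1-Luc, I should expect a stronger response: perhaps double at high doses, and a definite slowing at our supposedly silent one.

Doubling zero would tell me nothing, so I'll add 0.7–1 h per cycle. Over five cycles, treated slices would fall 3.5–5 h behind. If we freeze everything together, many rhythmic transcripts could look regulated merely because we sampled different phases.

I'll therefore request a pilot of vehicle and 1 mM in both lines, using one batch of virus, with several treated cycles followed by washout. The evidence for this line difference is slim, and I can't be sure the fusion causes it, so I want our own measurement.

If the period lengthens, I'll time each harvest from that slice's own rhythm. If an unchanged period is essential, we must titrate below 1 mM, where I have no estimate to borrow.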